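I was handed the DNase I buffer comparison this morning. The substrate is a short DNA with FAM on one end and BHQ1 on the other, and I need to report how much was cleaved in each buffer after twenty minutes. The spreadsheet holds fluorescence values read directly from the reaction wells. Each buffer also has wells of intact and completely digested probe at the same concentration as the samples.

I should use the usual interpolation, with fraction cleaved equal to (F − Fintact)/(Fdigested − Fintact), where F is the sample reading and the standards come from the matching buffer.

Would I ever distrust those standards? I would if I were applying them to bands from denaturing PAGE. There, BHQ1 can stop doing most of its job, probably because it is chemically altered, and a solution correction can make cleavage look far too low. But my readings came straight from the wells. Nothing went through a gel, so the solution standards describe my samples.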